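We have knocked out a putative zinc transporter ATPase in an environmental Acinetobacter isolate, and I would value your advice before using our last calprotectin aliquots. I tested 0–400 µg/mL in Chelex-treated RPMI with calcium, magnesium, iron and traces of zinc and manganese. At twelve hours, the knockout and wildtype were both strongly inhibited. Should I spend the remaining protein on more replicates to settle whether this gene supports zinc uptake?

Spend it on the same doses with 25 µM manganese throughout and no added zinc. Make that your primary comparison. Calprotectin also removes manganese, so your wildtype may be starving for something its zinc transporter cannot supply. Replication would not uncover a defect hidden that way.

Your highest dose sequesters about 17 µM manganese, so this supplement leaves zinc as the limiting metal. A true uptake mutant should then lag, and recover in wells also given zinc. Experience elsewhere is mixed, so check manganese tolerance and strain separation in a few wells first.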